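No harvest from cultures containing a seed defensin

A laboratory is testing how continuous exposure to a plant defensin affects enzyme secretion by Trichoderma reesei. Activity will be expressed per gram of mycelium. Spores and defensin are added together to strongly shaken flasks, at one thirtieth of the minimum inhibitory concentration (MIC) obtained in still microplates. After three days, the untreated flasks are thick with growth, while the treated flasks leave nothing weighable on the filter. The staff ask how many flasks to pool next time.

Lower the dose before adding flasks, since pooling cannot rescue cultures that never grew. A concentration that looks mild in still wells may be fully inhibitory on a shaker. With an antifungal protein present from the start, growth can vanish near MIC/60 and amount to only a few percent of normal near MIC/130. Do not rely on extra sugar or spores to compensate. Those ratios come from a different protein and fungus, so they only tell you how far down to look for this defensin.

Set up a small pilot that copies the real run in vessel, fill volume, speed, medium, spore density and duration. Include a flask without defensin, and halve the dose repeatedly from MIC/16 to around MIC/1,000. Go further if no dose permits partial growth. Weigh each harvest and repeat the most useful dose, because one doubling can erase a small yield. Then divide the mass you need by the treated yield per flask and round up.

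A short treatment of pregrown mycelium is suitable only if your question changes to the immediate response.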